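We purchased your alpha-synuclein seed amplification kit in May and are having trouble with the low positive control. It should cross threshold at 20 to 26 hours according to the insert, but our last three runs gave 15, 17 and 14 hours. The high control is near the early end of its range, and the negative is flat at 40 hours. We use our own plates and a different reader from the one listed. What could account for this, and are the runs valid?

Your reader or plates are probably accelerating the reaction, since both positives run early. The flat negative is reassuring, but if 20 to 26 hours is an acceptance criterion, the runs are formally invalid. Treat results as provisional, especially late positives.

Check these in order:

1. Stronger shaking or warmer wells shorten the lag. Match the insert's shaking mode, speed and rest periods, and measure the actual temperature.
2. Plate surface and well shape affect aggregation. Compare yours with the specified plate.
3. Different gain can make a fixed threshold trip early. Reanalyse your existing curves first, scaling the threshold to your reader.
4. An underdiluted control runs early, so prepare a fresh aliquot. Recombinant fibrils frozen after dilution in water may also seed faster, especially at low concentrations. If you store yours that way, run it beside a fresh dilution of the stock.

If the shift persists, send us the curves, settings and lot number, and validate a local window using known positives and negatives.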